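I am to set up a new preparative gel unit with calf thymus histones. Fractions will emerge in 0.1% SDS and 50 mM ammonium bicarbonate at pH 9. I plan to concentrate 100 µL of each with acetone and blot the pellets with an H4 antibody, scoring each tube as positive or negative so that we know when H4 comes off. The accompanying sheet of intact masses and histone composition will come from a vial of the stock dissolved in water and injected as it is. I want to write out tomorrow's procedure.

The usual way to concentrate these fractions is cold acetone, and its weakness is that it does not always give histones back as they went in. From basic detergent buffer, calf thymus histones come back with H4 favored, no detectable H1, and +98 Da satellites in their intact spectra. I hold that with some caution, since it has barely been examined and may not carry over to true gel fractions. Still, if these pellets were headed for the mass spectrometer, I would choose trichloroacetic acid unless a divided sample had cleared acetone.

They are headed only for an H4 blot. The masses and composition come from the vial in water, which is never precipitated. A fraction that loses H1 can still be scored for H4, the very histone acetone favors, and a shift of 98 Da is too small to matter on a blot. I am not comparing one histone's abundance with another's. Nothing I need to report depends on the things acetone gets wrong.

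So tomorrow's procedure is the ordinary one.

1. I'll inject the stock in water and complete the mass and composition sheet from those data.
2. I'll run the gel unit and collect numbered fractions.
3. I'll mix 100 µL of each with 400 µL of acetone chilled to −20°C and leave the tubes at that temperature for an hour.
4. I'll spin at about 15,000 g for 10 minutes in the cold, remove the liquid and briefly air-dry the pellets.
5. I'll dissolve them in loading buffer and run them beside a lane of stock as a positive control.
6. I'll transfer to a 0.2 µm membrane, probe for H4 and record the positive tubes.

There is no reason to add a second precipitant or a comparison to this job. I'll put the acetone in the freezer tonight and proceed.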